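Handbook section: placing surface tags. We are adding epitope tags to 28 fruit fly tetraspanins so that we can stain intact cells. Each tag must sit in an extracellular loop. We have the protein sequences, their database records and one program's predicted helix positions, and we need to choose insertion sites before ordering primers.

1. Test several predictors on well-characterized tetraspanins with our settings. One missed helix can put a tag on the wrong side, and relatives can share that error despite good benchmark scores, profiles or a familiar fold.
2. Choose tools by that test. Experience is limited to GPCRs and rankings vary between labs, so our program may prove fine.
3. Locate loops using curated topology or a consensus constrained by experiments on close homologs, since these depend less on one tool.
4. Inspect disagreements and counts other than four before ordering, because they may be artifacts.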